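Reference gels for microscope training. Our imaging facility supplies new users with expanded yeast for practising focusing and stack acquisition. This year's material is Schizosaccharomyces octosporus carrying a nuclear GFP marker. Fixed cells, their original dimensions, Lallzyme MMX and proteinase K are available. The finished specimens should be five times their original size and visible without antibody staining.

Keep protease inhibitors out of the Lallzyme digestion.

1. Leave its contaminating protease working, because it apparently helps homogenize cells. Blocking it to spare GFP can prevent even expansion.
2. Preserve brightness by withholding detergent until the walls are gone and adding 0.05% fresh glutathione, a radical scavenger, at gelation.
3. Use proteinase K at 3 U/ml measured activity, which limits damage to GFP.
4. Confirm fivefold enlargement of both cells and nuclei, and retitrate if necessary, because this advice rests on limited experience with S. pombe.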